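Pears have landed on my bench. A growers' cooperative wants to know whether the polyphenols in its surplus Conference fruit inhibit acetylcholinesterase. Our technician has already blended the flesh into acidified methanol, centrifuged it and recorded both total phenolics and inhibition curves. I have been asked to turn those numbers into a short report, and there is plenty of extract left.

My curves describe everything in the tube, while the question concerns only polyphenols. I can't assume methanol removed the protein. In apple, a close relative, thaumatin-like protein stays dissolved, probably helped by tissue water diluting the solvent. That fraction inhibits both monoamine oxidase A and acetylcholinesterase. This rests on one apple cultivar in vitro, so pear needs its own check.

I'll put extract representing 20–35 mg of flesh on a reducing 15% SDS gel, next to plain sample buffer, and stain with Coomassie. Apple's band sits near 33 kDa, but I'll inspect the whole lane. Bradford won't settle this, since phenolics interfere.

Any clear band sends me to Superdex 75 under non-denaturing conditions. I'll save the protein peak and keep collecting well after one column volume, because polyphenols cling. A 1 mL injection of 1 M NaOH should release the rest, which I must neutralise quickly.

After confirming protein removal by gel and remeasuring phenolics, I'll compare all fractions with the crude extract, each against its own blank. Only inhibition in the protein-free pools will support my statement about polyphenols.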